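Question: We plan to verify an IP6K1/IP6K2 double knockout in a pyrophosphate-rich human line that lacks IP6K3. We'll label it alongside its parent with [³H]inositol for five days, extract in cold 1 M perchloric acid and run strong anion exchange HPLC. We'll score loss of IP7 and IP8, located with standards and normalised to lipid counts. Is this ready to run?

Best answer: You're judging absence from a position on a trace, which misleads whenever something else supplies signal there. That appears to happen at the 5PP-IP4 position. Removing all IP6 kinases strongly reduces that peak but leaves an unidentified remnant, while an earlier minor IP5 peak rises, so people measuring 5PP-IP4 must integrate the two separately.

Your readouts, however, are IP7 and IP8. They elute after IP6, well away from that pair, and become undetectable on complete IP6K loss under conditions like yours.

So yes, go ahead. Integrate those two peaks as usual, expecting clear signals in the parent and background in a complete knockout.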